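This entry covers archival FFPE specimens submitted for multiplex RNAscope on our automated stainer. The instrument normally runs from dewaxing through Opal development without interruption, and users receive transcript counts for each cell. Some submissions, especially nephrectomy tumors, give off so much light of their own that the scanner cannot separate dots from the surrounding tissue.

1. Split the program after AMP3, ahead of the first HRP reagent, to make room for a photobleach. Treating slides before loading is more convenient, but bleaching ahead of hybridization impairs staining, probably by degrading RNA. Treating them after the run puts the dyes at risk.
2. Run the first segment with its normal peroxide block. This builds the amplification trees, which withstand bleaching well enough to yield countable spots.
3. Unload the slides, dip them in PBS, and place them flat in a clear tray of freshly mixed 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Illuminate on a white lightbox for 30 minutes to reduce autofluorescence.
4. Wash well with sterile deionized water followed by wash buffer, since residue could inhibit HRP.
5. Reload the slides for channel development and any antibodies.
6. Qualify each new tissue on spare adjacent sections first, because support for this timing is only qualitative. Image POLR2A and dapB identically with and without treatment. Background should drop while POLR2A counts hold and dapB stays blank. Reduce the bleaching time if counts slip.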